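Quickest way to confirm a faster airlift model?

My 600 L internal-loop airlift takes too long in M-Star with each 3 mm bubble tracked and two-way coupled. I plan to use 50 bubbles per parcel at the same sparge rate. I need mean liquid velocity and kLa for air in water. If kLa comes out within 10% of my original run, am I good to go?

Matching kLa is the customary check, but it misses lost circulation because sluggish liquid holds more bubble area. With M-Star's default square-root force scaling, your 50 bubbles will push like seven, giving about half the velocity at nearly the same kLa. Find the third-law coupling exponent in your version and change it from 0.5 to 1. At your scale, that should recover the original flow. Confirm by comparing time-averaged velocity, holdup and kLa individually. In industrial vessels, 1 can be unstable, so watch the surface and local gas fractions when scaling up.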